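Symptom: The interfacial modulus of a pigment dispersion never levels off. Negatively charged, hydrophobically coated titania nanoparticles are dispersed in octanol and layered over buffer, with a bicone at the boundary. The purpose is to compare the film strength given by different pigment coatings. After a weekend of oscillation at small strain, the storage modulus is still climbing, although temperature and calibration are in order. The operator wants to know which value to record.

Recording the last value could credit the coating with the stiffness of a sediment. The interface is usually negative and can repel these particles. However, water dissolving into octanol can make them aggregate and sink onto it, and the bicone senses that deposit as if it were a film. Presaturating the oil may make matters worse, because the particles then meet water immediately.

1. Stand the dispersion in dry, partly wet and saturated octanol, and in dry octanol over buffer. Match the cell's material, oil depth and run length, and follow haze and supernatant concentration.
2. Convert the lost mass concentration Δc into monolayers with N ≈ ΔcH/(0.6ρd), using oil depth H, particle density ρ and diameter d.
3. If water promotes settling, start with dried oil and keep only readings taken before appreciable deposition.
4. Compare pendant drop tension with a particle-free blank at several pH values. A decrease supports adsorption once impurities are excluded.

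Record a continuing rise with haze and unchanged tension as probable sedimentation. This explanation rests on indirect evidence from silica, so establish the usable period for each titania coating.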